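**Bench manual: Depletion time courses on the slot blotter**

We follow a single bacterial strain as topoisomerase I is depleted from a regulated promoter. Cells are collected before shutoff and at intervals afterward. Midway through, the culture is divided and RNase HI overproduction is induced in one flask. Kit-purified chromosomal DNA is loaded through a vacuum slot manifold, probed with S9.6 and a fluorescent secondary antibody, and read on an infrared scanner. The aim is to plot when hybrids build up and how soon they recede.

Build the curve from the fluorescence that RNase H eliminates in samples treated with RNase III. Raw fluorescence can include double-stranded RNA, which the antibody binds and RNase A may spare. This RNA can accumulate in R-loop-prone cells and be less abundant with extra RNase HI. A curve that climbs and then falls on induction could therefore trace either molecule, however precise the scanner.

1. **Process all pellets alike, with RNase A cut to half.** That enzyme can erode hybrids, and uneven handling would distort the curve.
2. **Set up paired tubes for every time point from each flask.** Each holds about 300 ng of DNA in RNase III buffer. The time-zero sample cannot serve as a common blank, since RNA carryover may change during depletion.
3. **Pipette about 2 units of RNase III into every paired tube, then RNase H into one of each pair.** This is the essential step. Using RNase H without RNase III leaves an RNA background that can bury a modest hybrid signal.
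4. **Carry an enzyme-free tube alongside each pair.** Little quantitative information exists on bacterial carryover, and comparing this tube with the RNase III tube reveals yours.
5. **Digest for three hours at 37°C, then clean up with phenol/chloroform and ethanol precipitation.** This keeps the enzymes off the membrane.
6. **Load equal amounts, roughly half of each reaction, on one membrane.** All slots then share the same probing and scan settings.
7. **Inspect the two-enzyme slots first.** They should be nearly empty. Persistent fluorescence cannot be scored as hybrid and calls for more enzyme or time.
8. **Plot F(RNase III) − F(RNase III + RNase H) against time, where F is slot fluorescence.** A drop in this value after induction does support hybrid removal.

Read the plot as a semiquantitative trend. It covers only hybrids stable enough to be purified, so empty early slots do not prove that R-loops were absent.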